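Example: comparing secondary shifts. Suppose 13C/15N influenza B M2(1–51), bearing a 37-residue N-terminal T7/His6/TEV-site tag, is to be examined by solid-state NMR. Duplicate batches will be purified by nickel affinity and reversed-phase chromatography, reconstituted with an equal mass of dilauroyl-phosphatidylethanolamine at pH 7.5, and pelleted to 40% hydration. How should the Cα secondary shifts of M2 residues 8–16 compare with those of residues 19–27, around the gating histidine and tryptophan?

Both stretches should show positive Cα secondary shifts of similar size, roughly +2 to +5 ppm, with no systematic drop around the gate.

A secondary shift is the observed shift minus the random-coil value for that residue type, and for Cα it mainly reports backbone torsion angles. Residues 8–16, which include the pore-lining serines, and residues 19–27, which include His19 and Trp23, belong to the same transmembrane α-helix. At pH 7.5 the channel is closed, and the gating side chains project from an ordinary helical backbone. Individual values will vary, particularly for histidine, whose shifts also depend on protonation and tautomeric state.

Could the long tag distort this pattern? It would have to unwind part of a membrane-embedded helix, exposing backbone hydrogen-bonding groups to lipid at considerable energetic cost. A largely polar, flexible tag should remain outside the bilayer, where contact with the surface or the helix end would scarcely affect these torsion angles. The two segments should therefore read as one continuous helix.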